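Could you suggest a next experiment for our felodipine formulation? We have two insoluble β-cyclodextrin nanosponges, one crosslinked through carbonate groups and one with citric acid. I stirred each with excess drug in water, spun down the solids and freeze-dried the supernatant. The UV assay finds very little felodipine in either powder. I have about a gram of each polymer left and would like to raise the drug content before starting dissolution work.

Switch to absolute ethanol and keep the solid. Together, these changes can raise loading about tenfold. Water favours cavity binding, but dissolves very little felodipine, and probably only dissolved drug enters the network. Your spin also throws away any loaded particles that settle.

1. Wet a pinch of each polymer with ethanol, rejecting any that dissolves or turns sticky.
2. Dissolve felodipine completely at 10 mg/mL, add polymer at 5 mg/mL, and stir for 48 hours at room temperature in the dark.
3. Filter, then dry the solid for about three days at 25 °C. Most of the drug will stay in the filtrate.
4. Sonicate 20 mg in 10 mL ethyl acetate for an hour, stir overnight and assay by UV. Report loading as 100 × drug mass / carrier mass.

The supporting evidence is narrow, so run water and 50% ethanol alongside, collecting the same fraction, and choose by measured loading. Surface drug also counts in the assay, so compare the product with a matching physical mixture by electron microscopy, infrared, solid-state NMR and release testing.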